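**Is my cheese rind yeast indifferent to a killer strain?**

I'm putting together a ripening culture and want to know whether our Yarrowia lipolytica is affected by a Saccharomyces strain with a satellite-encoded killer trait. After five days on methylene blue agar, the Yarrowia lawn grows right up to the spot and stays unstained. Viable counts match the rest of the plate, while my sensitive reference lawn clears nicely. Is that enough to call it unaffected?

**Best answer**

Incubate longer and check cell shape against a cured-producer control before calling it unaffected. A yeast can respond with a late, white, raised ring rich in elongated cells while remaining viable. Clearing, dye and counts would all miss that, because each asks only whether cells stopped growing or died.

Spot the killer and its cured derivative on the same lawn. Confirm that the derivative lacks the satellite double-stranded RNA and no longer kills your reference. Let a known halo-forming pair set the endpoint. Failing that, try reading on alternate days for a fortnight, though this schedule is unvalidated.

Then suspend lawn from beside each spot and from a distant patch in buffered saline, whether or not you see a ring. Define "elongated" beforehand, count cells in a chamber, and calculate elongated divided by normal. Compare about ten independent replicates, using Welch's t-test if variances differ.

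The control matters because nitrogen shortage, carbon source and temperature also cause elongation. A ring around both spots cannot be credited to the toxin. Nobody knows how widespread these halos are, so check your strain and report inhibition, death and shape separately.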